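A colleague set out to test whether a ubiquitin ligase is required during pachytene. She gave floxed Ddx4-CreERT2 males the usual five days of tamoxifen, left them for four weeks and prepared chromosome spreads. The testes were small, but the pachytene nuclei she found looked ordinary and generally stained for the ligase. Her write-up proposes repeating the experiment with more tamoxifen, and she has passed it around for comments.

The collection date should be changed before the dose. Poor recombination could explain the positive nuclei, but small testes suggest that cells have been lost. Deletion may have worked well, with the ligase decaying in nondividing spermatocytes within days. If those cells died and deficient precursors arrested, only escapers would remain to be spread. Spreads cannot reveal how many cells are missing.

The repeat should use sections taken on the last injection day and 2, 4, 6 and 8 days afterward, with controls given the same tamoxifen. She should count pachytene cells in tubules of matching stage and score ligase staining separately in zygotene and pachytene. Selection is likely if negative pachytene cells first predominate and then dwindle along with total counts, while zygotene cells remain negative. TUNEL will help locate the deaths.

She should then make spreads at the first interval where negative cells form the majority of a largely intact pachytene population. Her present samples cannot establish either that the driver is weak or that the ligase is dispensable.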